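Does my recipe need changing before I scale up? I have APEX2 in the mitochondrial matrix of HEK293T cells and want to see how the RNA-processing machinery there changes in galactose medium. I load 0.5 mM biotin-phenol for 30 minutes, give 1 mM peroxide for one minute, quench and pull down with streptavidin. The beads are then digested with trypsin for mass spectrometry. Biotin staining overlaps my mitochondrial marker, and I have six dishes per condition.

Your recipe is fine as written. The time to reconsider it is when the molecules you capture are RNAs, particularly from limited material. For that purpose, 0.5 mM probe sacrifices yield, and 5 mM biotin-aniline recovers more without an evident loss of spatial specificity.

Although your biological question concerns RNA processing, your beads go into trypsin and your readout is peptides. You are labeling proteins, which is exactly what 0.5 mM biotin-phenol was established for. An improvement in RNA recovery gives you no reason to change either the probe or its concentration.

Carry on with the 30-minute incubation at 37°C and the one-minute pulse. Wash three times in quencher containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox, then lyse with quenchers present and enrich as usual. Include a control without peroxide for each medium, and process the replicates side by side. Also check that enzyme expression is similar in glucose and galactose, so that a difference in overall labeling is not mistaken for biology.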